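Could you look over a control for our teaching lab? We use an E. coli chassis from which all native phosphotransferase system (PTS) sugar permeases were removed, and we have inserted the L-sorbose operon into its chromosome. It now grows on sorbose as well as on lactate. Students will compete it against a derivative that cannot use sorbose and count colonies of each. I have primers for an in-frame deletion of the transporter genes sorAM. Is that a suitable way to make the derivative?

Yes, go ahead and delete sorAM. A transporter deletion can fail when another PTS permease imports the same sugar and feeds the enzymes left behind. In an ordinary E. coli background, that would be a reason to delete the reductase gene sorE. Your chassis has lost all its other PTS sugar permeases, so none remains to take over.

Verify the deletion, then put washed cells into minimal sorbose medium beside parent and no-carbon controls for about 72 hours. Confirm that the mutant grows normally on lactate and that restoring sorAM restores growth on sorbose. Lactate is the right reference because this chassis also lacks its usual glucose uptake systems. Compare growth on lactate with and without sorbose to see that the sugar itself is harmless.

For the class, mix the strains in lactate medium with and without sorbose. Have students divide the final mutant-to-parent ratio by the starting ratio. This index should stay near one without sorbose, and a drop with sorbose shows the advantage of using it.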